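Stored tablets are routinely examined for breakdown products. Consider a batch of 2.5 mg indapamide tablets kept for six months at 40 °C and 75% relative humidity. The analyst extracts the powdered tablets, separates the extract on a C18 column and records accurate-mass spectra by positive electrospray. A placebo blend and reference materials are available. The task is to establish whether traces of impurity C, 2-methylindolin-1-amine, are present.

The choice of ion largely decides whether this impurity is seen. Readily oxidised amines may lose two hydrogen atoms before detection, which moves their signal 2.01565 Da below the protonated molecule and far outside a narrow extraction window. For impurity C, plot [M+H−2H]⁺ at m/z 147.0917 as the primary chromatogram and [M+H]⁺ at 149.1073 as a supporting one, each initially within ±0.003 Da. The weaker ion should not be required near the detection limit.

Mass alone cannot identify the peak, because protonated 2-methylindol-1-amine, an oxidation product, also gives 147.0917. Compare retention times with standards, preferably of both substances. Coeluting traces of matching shape suggest oxidation after the column, while a separate peak suggests another compound in the extract.

This behaviour has not been established across instruments. Confirm it with a fresh standard at low collision energy, adopt the ion with the best reproducible signal-to-noise ratio in spiked placebo, and verify stable response and ion ratio throughout the run. Indapamide itself, whose amino group is acylated, is measured as ordinary [M+H]⁺.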